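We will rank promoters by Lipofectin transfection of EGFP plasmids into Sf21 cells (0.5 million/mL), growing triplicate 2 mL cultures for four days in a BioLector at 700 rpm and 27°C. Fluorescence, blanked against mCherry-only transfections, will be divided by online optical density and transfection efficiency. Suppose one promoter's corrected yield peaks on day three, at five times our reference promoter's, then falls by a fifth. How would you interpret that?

The obvious reading is that this promoter is considerably stronger than the reference, with EGFP per cell peaking on day three. A modest decline afterwards is normal in transient expression, because the cells keep dividing while the plasmid is diluted and lost.

Could the optical density be misleading? It responds to cell size and debris as well as number, and can become nonlinear in dense cultures. To manufacture a fivefold difference, however, it would have to misreport biomass severalfold in one set of wells relative to the other. These cultures share a cell line, seeding density, volume, shaking speed and transfection reagent, so most of that error cancels when they are compared on the same day. A gradual drift could contribute to the late 20% fall, but would not change the ranking.

The straightforward interpretation therefore holds. This promoter gives about five times the reference's yield under these conditions, and day three is its peak per unit of biomass. The later dip is no reason to mark it down.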